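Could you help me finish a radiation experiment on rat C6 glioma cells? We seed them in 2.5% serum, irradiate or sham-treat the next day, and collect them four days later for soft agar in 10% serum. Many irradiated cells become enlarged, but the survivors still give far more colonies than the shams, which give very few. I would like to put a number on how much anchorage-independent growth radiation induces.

A quick fold change could credit radiation with creating an ability your cells already had. Spending days in low serum can leave viable, normally competent cells barely able to form colonies, and the serum in your agar may not reverse that. Your most important addition is a sham culture grown in 10% serum throughout.

Start by comparing unirradiated cells in agar after five days in 2.5% or 10%. The concern rests on one colorectal line, with no established mechanism or threshold, so C6 may be unaffected. If the counts agree, your present pair is enough. Use them to choose density and imaging settings too.

If they differ, set up sham and irradiated flasks at each serum level. Keep the low-serum shams, since comparing your survivors only with full-serum cells could mask a real response. Assign serum at seeding, and give paired flasks the same attachment and recovery conditions.

Collect every flask the same way into 10% serum, and take three counts of each. Leave the big, granular cells in, as they may grow well in agar despite doing poorly on plastic. Plate equal viable numbers in triplicate. For 96-well plates, try a 50 µL base of 1% agarose topped with 5,000 cells in 100 µL of 0.35% low-melting agarose, with 10% serum in each.

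Count colonies on a fixed day between 10 and 20, and divide by viable cells plated. The number you want is irradiated minus sham efficiency, calculated separately for each serum level. Ratios swing wildly when shams approach zero.

Before interpreting it, inspect the full-serum shams. If they grow and viable low-serum shams do not, preculture lowered your baseline. If both fail, troubleshoot viability, the gel, and your stock's competence. Survivors that outgrow only low-serum shams justify a claim limited to that condition, whereas an advantage at both levels supports a broader gain.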